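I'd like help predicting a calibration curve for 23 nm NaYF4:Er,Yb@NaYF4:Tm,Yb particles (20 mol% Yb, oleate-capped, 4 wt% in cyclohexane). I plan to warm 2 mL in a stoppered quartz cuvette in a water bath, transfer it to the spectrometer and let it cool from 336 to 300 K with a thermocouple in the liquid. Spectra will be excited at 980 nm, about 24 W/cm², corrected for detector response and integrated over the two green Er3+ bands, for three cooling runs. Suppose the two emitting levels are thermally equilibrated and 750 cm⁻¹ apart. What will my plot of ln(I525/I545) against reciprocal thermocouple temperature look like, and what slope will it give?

An excited Er3+ ion redistributes between the ²H11/2 and ⁴S3/2 levels much faster than it emits, and a 23 nm particle exchanges heat with the surrounding liquid within nanoseconds. Each particle therefore reports its local solvent temperature throughout a cooling run lasting minutes. At 336 K it remains below cyclohexane's boiling point of 354 K, with its oleate coat and crystal structure intact. Cooling during transfer merely lowers the starting temperature, which the thermocouple records.

A particle drifting into the beam could find liquid warmer than that at the thermocouple. Cyclohexane absorbs weakly at 980 nm, although Yb3+ at this loading absorbs appreciably. For a beam around a millimetre wide, a rough estimate is tens of milliwatts deposited, giving local warming of a few kelvin with convection carrying heat away. A steady 2 K offset would flatten the slope by only about 1.3%, and a 5% error would require about 8 K. Heating could thus slightly shift absolute readings, but is unlikely to alter the slope materially. Cooling gradients should be similarly minor with the probe just beside the beam.

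An ion may also absorb a further quantum and emit from ²H9/2 near 555 nm, adding to the lower green band. At this moderate, fixed irradiance that should be a small contribution, mainly shifting the intercept, and it can be limited by ending the integration short of that feature. The main Tm3+ emissions, near 450, 475, 650 and 800 nm, lie outside both windows.

The plot should be a straight, descending line following ln(I525/I545) = ln B − ΔE/(kT), with a slope of −750/0.695, or about −1,080 K. From 336 to 300 K, reciprocal temperature rises from 2.98 × 10⁻³ to 3.33 × 10⁻³ K⁻¹ and the logarithm falls by about 0.39, a 32% drop in the ratio. The three runs should overlie closely, with a relative sensitivity of about 1.2% per kelvin at 300 K.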